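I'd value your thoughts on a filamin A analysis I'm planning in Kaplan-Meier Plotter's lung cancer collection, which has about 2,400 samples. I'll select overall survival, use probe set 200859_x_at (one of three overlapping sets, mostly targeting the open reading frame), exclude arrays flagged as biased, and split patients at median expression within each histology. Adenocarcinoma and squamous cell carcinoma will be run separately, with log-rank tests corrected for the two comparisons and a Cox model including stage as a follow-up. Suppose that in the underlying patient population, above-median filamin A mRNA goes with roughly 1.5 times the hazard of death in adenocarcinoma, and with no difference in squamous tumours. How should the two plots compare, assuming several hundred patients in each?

My first question is whether this probe set ranks tumours by filamin A expression. The _x_at suffix warns that some probes may cross-hybridise, and noisy ranking would pull the hazard ratio towards one. But filamin A is an abundant transcript, the signal summarises multiple probes, and a median split mostly misclassifies patients near the middle. To erase or invent an association, off-target signal would have to rival the real one or itself track survival. I think that unlikely, and agreement with the other two sets is an easy check, although their overlap limits their independence.

I also wonder how many patients will actually contribute, since power depends on deaths. With roughly 250 deaths in a histology, the standard error of the log hazard ratio is about 0.13, against an effect of 0.41. That gives a little over 80 percent power at the corrected threshold of 0.025. The Cox model will probably lose patients with missing stage, so a wider interval there would not contradict the plot.

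I therefore expect the adenocarcinoma curves to separate, with the high-expression group surviving less well, a hazard ratio near 1.5 or slightly below, a rough confidence interval of 1.2 to 1.9, and probably a significant corrected log-rank test. If 60 percent of the low group were alive at five years, about 46 percent of the high group would be. The squamous curves should largely overlap, with a hazard ratio near one. To claim formally that the histologies differ, I would add an expression-by-histology interaction test.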